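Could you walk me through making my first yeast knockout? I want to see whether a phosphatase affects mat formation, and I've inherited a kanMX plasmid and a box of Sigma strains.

You'll replace the ORF with a kanMX PCR product. Choose a haploid Sigma strain without G418 resistance, and first check that it forms mats. Prefer one with intact RIM15, such as MLY41a, and sequence the gene to confirm. Its partner MLY40α carries a RIM15 stop (1216G>T) and looks nearly normal, but exaggerates the effect of some deletions on colony wrinkling. Whether that extends to mats is uncertain, but it's easy to avoid now.

Order primers with about 20 bases matching the cassette and 45 to 60 matching the DNA just outside the ORF. Use the Sigma sequence, since it differs from S288C. Amplify, check for a band around 1.5 kb, and purify.

Grow 50 mL in YPD to an OD600 near 0.8. Transform a tenth of the cells with about 1 µg of product using lithium acetate, PEG and boiled carrier DNA, heat shocking at 42°C for 20 to 40 minutes. Include a control without DNA. Recover in YPD for three to four hours so resistance can develop, then plate on YPD with 200 µg/mL G418.

After two or three days at 30°C, restreak eight large colonies on G418. Confirm both junctions and loss of the ORF by PCR, and freeze three independent clones. If none are correct, use flanks of 300 to 500 bases. If the gene might be essential, delete one copy in a diploid and dissect.

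For mats, inoculate the centers of YPD plates containing 0.3% agar and grow them upright at about 25°C for five to seven days. Include the parent and, ideally, a flo11 deletion, all on one batch of plates, because moisture strongly affects spreading.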